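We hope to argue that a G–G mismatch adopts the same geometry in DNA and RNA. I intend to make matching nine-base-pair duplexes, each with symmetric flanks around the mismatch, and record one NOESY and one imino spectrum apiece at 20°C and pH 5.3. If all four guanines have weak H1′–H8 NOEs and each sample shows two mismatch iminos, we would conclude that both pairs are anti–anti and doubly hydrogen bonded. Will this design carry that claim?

It won't, because both samples could mislead you in the same way. Near your pH, such mismatches can give broad peaks and two upfield iminos in either backbone. The likely explanation is Hoogsteen pairing that alternates between syn–anti and anti–syn, dimming the syn NOE and leaving one imino exposed.

Make linewidth your first test. Claim anti–anti only where weak NOEs come with sharp, full-intensity peaks and anti-range C8 shifts, and don't count hydrogen bonds by counting iminos.

For a broadened sample, scan imino and aromatic spectra through temperatures well under melting and take a short-mixing NOESY at the sharpest H8. An emerging H1′–H8 NOE clearly above the Watson–Crick guanine level indicates syn.

Failing that, try substituting one mismatched guanine with N1-methylguanosine and check for a downfield C8. The methyl might dictate syn, so compare iminos against the parent at 10°C in 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA at pH 5.4. Use the analogue as evidence if the surviving peaks barely shift, and assign each duplex separately before comparing DNA with RNA.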